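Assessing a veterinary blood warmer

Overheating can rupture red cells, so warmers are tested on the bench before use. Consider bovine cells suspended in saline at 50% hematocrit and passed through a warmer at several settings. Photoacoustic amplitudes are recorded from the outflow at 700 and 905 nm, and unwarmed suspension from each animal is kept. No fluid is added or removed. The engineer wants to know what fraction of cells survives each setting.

Estimate survival from apparent hemoglobin relative to the same animal's unwarmed blood, and calibrate that ratio with known mixtures. It is tempting to expect a steady signal because the hemoglobin all stays in the fluid. In concentrated suspensions, however, the near-infrared estimate drops by about one percent for each percent of cells lysed, so it follows the intact cells. Free hemoglobin still absorbs. Reduced scattering may explain the loss, but the cause is unsettled.

This behavior rests on limited work with human blood outside the body. Your standards must establish whether it holds for cattle.

1. Spin an aliquot of each unwarmed reference to obtain its hematocrit, H0.
2. Completely lyse and clarify another portion. Assay its hemoglobin, since pigment discarded with debris would imitate the effect.
3. Combine lysate and reference to give replicate standards from 0 to 30% lysis.
4. Record all peak-to-peak amplitudes in one geometry and at one temperature, dividing by incident fluence and gain.
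5. Solve Pi = εHb(λi)·a + εHbO2(λi)·b at the two wavelengths, where Pi is normalized amplitude and the ε values are extinction coefficients. Apparent hemoglobin is T = a + b.
6. With T0 from the reference, calculate survival as T/T0, intact hematocrit as H0·T/T0, and lysis as 1 − T/T0.
7. Fit estimated against known lysis in the standards and correct the outflow values with that curve. Raw values tend to exaggerate heavier damage.

Compare the hematocrit estimates with spun values, looking for agreement within about 10% up to roughly 15% lysis. Set a detection limit from the replicates. Around 20% lysis should be evident, but a few percent may pass unnoticed, so an unchanged signal cannot show that a setting is harmless. Saturation, b/T, is also poor reassurance, because the shared loss largely cancels in that ratio.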